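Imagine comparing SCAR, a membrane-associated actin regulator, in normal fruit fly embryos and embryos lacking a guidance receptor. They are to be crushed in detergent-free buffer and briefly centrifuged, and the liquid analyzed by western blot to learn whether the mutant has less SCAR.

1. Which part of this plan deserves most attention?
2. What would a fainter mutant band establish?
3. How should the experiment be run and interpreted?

1. A membrane-associated protein is being centrifuged without detergent. In worms, even gentle clearing pellets a large, genotype-dependent share of its counterpart, WVE-1. That is not established in flies, but keeping the pellet costs little.
2. It would establish only that less SCAR remained in the liquid.
3. Save unspun lysate, resuspend the pellet to the supernatant's volume, and blot equal volumes, checking that the fractions sum to the input. If the mutant's unspun lysate has less SCAR, report a loss. If only the split between fractions changes, report altered sedimentation.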